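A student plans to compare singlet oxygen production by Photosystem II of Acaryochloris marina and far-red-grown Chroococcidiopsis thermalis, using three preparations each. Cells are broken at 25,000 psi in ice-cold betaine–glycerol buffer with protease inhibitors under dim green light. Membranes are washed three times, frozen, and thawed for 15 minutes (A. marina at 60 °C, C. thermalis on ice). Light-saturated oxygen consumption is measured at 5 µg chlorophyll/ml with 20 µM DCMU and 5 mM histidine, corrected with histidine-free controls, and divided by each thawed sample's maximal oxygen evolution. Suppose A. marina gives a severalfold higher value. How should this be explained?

I first wonder whether breaking the cells releases chlorophyll that makes singlet oxygen independently of Photosystem II. It could, but both species get the same cold, dim, protective isolation and three washes, so I doubt that this alone would give a severalfold gap.

The treatments diverge at thawing, however. A. marina is not a thermophile, and fifteen minutes at 60 °C should inactivate much or all of its oxygen-evolving complex, even allowing for protection by betaine and glycerol. C. thermalis stays on ice. Because each result is divided by that thawed sample's oxygen evolution, losing 80% of the activity would by itself inflate the value fivefold. Damaged centres and heat-uncoupled chlorophyll can still make singlet oxygen, possibly more of it, and histidine-free controls correct neither effect.

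I would therefore explain the higher value primarily as heat damage to the A. marina membranes. An intrinsic difference involving chlorophyll d remains possible, but this comparison cannot show it. The student should thaw both on ice and report histidine-dependent uptake and oxygen evolution separately before taking their ratio. Splitting an A. marina preparation between ice and 60 °C would measure the artefact directly.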